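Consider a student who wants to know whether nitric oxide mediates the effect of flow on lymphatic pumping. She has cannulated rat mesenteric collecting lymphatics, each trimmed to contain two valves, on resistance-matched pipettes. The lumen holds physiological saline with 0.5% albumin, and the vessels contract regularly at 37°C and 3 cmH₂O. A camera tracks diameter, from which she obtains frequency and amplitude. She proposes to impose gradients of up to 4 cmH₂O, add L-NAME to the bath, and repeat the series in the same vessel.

Her design is sound. A before-and-after comparison needs an initial response to block, and this is usually missing when rat mesenteric segments contain three or four valves. Their greater resistance probably leaves too little shear at these gradients. Such preparations call for 1 mM luminal L-arginine, and because arginine competes with L-NAME, blockade must then move to separate, unsupplemented vessels.

The student's segments, however, contain two valves. Most vessels this short respond in ordinary albumin saline, with frequency falling by roughly half, so each can serve as its own control.

After 45–60 minutes of equilibration, she should record under albumin-free superfusate at inlet/outlet pressures of 3/3, 4/2 and 5/1 cmH₂O, holding each for two minutes. She then returns to 3/3 and checks that amplitude regains at least 75% of baseline within ten minutes. Next she applies 100 µM L-NAME for 20–30 minutes and repeats the steps, expressing each series relative to its own 3/3 period. Weaker inhibition after L-NAME supports a role for native nitric oxide.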